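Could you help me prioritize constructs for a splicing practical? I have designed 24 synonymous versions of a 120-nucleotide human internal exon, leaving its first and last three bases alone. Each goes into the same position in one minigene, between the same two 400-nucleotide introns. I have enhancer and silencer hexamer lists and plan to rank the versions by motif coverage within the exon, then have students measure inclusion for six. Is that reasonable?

A quick ranking by exonic coverage can mistake a favorable neighborhood for a good exon when candidates come from different loci. Real exons tend to differ from their adjacent introns, so such candidates are better scored by (De − Di) / max(De, Di), where De and Di are motif coverage in the exon and its flanks.

Your versions, however, all sit between the same introns. Di is constant, so including it cannot reverse the order for either list. Go ahead with exonic coverage.

Remove the three fixed bases at each end and scan the remaining 114 on the sense strand. Mark every position covered by an enhancer, counting overlaps once, and divide the total by 114. Repeat for silencers. Choose two versions with high enhancer and low silencer coverage, two with the reverse, and two in between.

Run the original exon alongside them in the RT-PCR. Motif coverage suggests which way inclusion will move, but the students' measurements will have to establish how far.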